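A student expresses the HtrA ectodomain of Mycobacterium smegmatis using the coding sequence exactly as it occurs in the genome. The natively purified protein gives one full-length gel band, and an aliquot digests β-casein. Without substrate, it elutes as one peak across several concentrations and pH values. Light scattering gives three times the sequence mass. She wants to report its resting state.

**1. When can an HtrA subunit count reflect the way the enzyme was inactivated?**

This can happen when the catalytic serine is replaced with alanine, which can produce assemblies that the wild type does not form. A wild-type measurement is then needed.

**2. Does that concern apply to her sample?**

It does not. She used the genomic sequence, and her protein is intact and active, so she has already measured the wild type.

**3. What should she report?**

She should report that the soluble ectodomain rests as a trimer under the conditions tested.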